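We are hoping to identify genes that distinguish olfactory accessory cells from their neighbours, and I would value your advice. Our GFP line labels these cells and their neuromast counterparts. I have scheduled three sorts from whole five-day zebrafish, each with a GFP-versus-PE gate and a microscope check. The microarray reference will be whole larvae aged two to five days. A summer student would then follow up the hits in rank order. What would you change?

Have your student sample through at least the first 150 genes and test them by whole-mount in situ hybridization. In this design, pancreatic enzymes can fill the leading positions despite both of your purity checks, while real markers appear around 100 to 150 or later. Going strictly in order could spend the summer on the wrong organ, and qPCR of sorted RNA would not reveal which cells made a transcript.

Ahead of the three sorts, pass transgenics and nontransgenic siblings through one gate. Assay elastase 2 and a known accessory-cell gene in anything collected, in whole five-day fish and in your two-to-five-day mixture. Elastase enrichment confined to the mixture comparison means you should adopt the five-day reference. If it survives age matching, it is worth trying a stricter gate when siblings yield events, or removal of the viscera when they yield none. Keep the change provided elastase declines without loss of the accessory-cell gene.

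Annotate the final list by tissue, put aside blocks from unrelated organs, and give the student candidates from across the remaining range.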